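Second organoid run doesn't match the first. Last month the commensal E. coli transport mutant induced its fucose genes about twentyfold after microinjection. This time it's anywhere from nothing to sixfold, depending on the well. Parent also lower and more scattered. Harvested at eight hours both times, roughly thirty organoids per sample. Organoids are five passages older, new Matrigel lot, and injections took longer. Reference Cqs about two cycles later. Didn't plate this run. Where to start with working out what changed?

My best bet is that fewer bacteria were delivered to, or stayed in, the lumen. Assuming your reference is bacterial, two cycles means roughly fourfold less template, and the parent's drop points to a shared technical cause. During a long session, cells settle, needles clog and the inoculum changes physiologically. Bacteria that leak out also see little mucus fucose and dilute the induced signal.

Next I'd suspect that the organoids supplied less fucose, because passage or Matrigel changed their maturity. Poorer RNA recovery comes third, and would cause this much scatter mainly if your target Cqs are above about 32.

Start with what you have. Rerun both experiments' RNA through the same reverse transcription and plate, measuring the bacterial reference, a host reference, FUT2 and MUC2. If only the bacterial reference is late, suspect bacterial load or activity. If both references are late, look at extraction or the amount harvested. Lower FUT2 or MUC2 implicates the organoids. Check that your uninduced baseline hasn't moved, and plot induction against injection order, since a decline through the session would implicate the delay.

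Next time, use a culture at the same OD, reload freshly mixed suspension every 15 to 20 minutes, alternate strains and time the eight hours per well. Co-inject fluorescent dextran into similarly sized organoids and exclude any that leak. Plate the needle output at the start and end, plus a few organoids at zero and eight hours. Include a culture given about 10 mM L-fucose without glucose as a positive control, using the parent.

If counts are consistent but induction stays low, compare earlier and current passages in both Matrigel lots, if available, and stain with UEA-I for fucosylation. Go back to whichever combination restores the parent's response, and treat the twentyfold figure as provisional until it repeats.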